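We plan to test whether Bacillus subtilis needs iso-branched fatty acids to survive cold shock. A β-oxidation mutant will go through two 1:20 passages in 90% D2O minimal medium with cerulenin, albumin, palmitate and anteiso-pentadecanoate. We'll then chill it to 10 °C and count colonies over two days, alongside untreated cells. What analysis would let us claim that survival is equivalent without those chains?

An equivalence test on log survival would suit, but it takes for granted that the chains are gone, and your only evidence for that is the amount of growth. Whenever absence is deduced from dilution, the deduction hides an assumption that the supply was shut off instantly. Even a trickle would leave more behind than the sum allows.

Your schedule implies that one native chain in 400 remains. In this strain background and medium, however, clearing native chains and adapting the cells takes roughly 22–35 doublings, and you have allowed nine. The cells may go on making some fatty acid as they adjust, although nobody has established this, and I can't tell you how much would be left at your harvest. Equal survival could therefore lead you to call iso-branched chains dispensable when both groups still had enough.

Budget for five to eight passages, each grown to OD600 0.8–1.0. Give every replicate line a companion flask containing cerulenin and no fatty acids. Growth there reveals a failed inhibitor, but a clear flask can't exclude slow synthesis, so also measure the iso-branched chains by GC/MS at every passage. If they level off, recheck the cerulenin. Chill each line only when they are undetectable, and report that detection limit with your equivalence test.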